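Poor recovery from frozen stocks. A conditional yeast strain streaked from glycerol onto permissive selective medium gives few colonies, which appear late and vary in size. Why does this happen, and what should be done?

Most likely few viable cells are reaching the plate, and selective medium is making their recovery harder. Conditional alleles are often partly defective even under permissive conditions, so these strains tolerate freezing poorly. Scrape a generous amount from the stock without thawing it, streak onto YPD or its permissive equivalent, and allow three to five days before replica plating onto selection. Keep whatever the allele needs, such as 23 to 25°C for a temperature-sensitive mutant or galactose in place of glucose for a GAL promoter.

To identify the cause, streak onto fresh selective medium at the same time, alongside a healthy strain with the same markers. Restreak a few large and small colonies too.

- If rich medium rescues recovery and sizes even out on restreaking, it was freezing injury, and you can carry on.
- If both strains struggle on selection, remake the plates and check the supplements. If only the mutant stays slow, check the temperature, carbon source or inducer.
- If many colonies grow on rich medium but fail on selection, suspect plasmid loss and keep those that retain the marker.
- If large colonies stay large and also grow under restrictive conditions, they are probably suppressors or revertants and should be discarded.
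- If small colonies stay small and cannot use glycerol as a carbon source, they are probably petites.

Keep three or four typical colonies, since picking the biggest favours suppressors. Confirm their markers and spot tenfold dilutions under permissive and restrictive conditions. Freeze verified isolates from a fresh late-log or early stationary culture in 15 to 20% glycerol at −80°C, with separate master and working vials.

If almost nothing grows, put a larger scraping into 5 mL of permissive rich broth for a day or two, then plate it. Failing that, request another vial or rederive the strain.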